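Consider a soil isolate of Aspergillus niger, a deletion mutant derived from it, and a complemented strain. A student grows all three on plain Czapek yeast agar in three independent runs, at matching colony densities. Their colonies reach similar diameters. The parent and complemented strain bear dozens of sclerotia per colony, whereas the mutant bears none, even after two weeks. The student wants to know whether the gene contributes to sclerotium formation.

Compare the mutant directly with its parent within each run, using sclerotia per colony. Zero counts are uninformative when the parent also makes none, as is usual for the common laboratory strain. That strain needs about 25–100 conidia spread on malt extract agar with 1% Triton X-100 and six days at 30°C. Here the parent already produces sclerotia on plain agar, so induction is unnecessary. The mutant grows normally, and complementation restores the trait. The student can conclude that the gene is needed for sclerotium formation under these conditions.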